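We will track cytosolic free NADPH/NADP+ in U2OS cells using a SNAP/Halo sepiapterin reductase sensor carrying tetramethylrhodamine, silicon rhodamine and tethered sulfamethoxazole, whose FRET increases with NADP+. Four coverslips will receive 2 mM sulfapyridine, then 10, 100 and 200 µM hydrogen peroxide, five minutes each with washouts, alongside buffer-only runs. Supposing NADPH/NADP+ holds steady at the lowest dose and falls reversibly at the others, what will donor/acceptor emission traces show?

Peroxide reaches the sensor as well as the cell's metabolism, so we should consider whether oxidation of the protein or dyes could move the ratio directly. That would require substantial damage within five minutes. Both rhodamines are resistant to peroxide at these concentrations, ordinary cysteine and methionine residues react slowly with it, and cellular peroxidases keep the cytosolic level far below the applied dose. Even an exposed thiol reacting at roughly 1 per molar per second would be only about 6% oxidised by the full 200 µM, and much less inside a cell. Direct oxidation is therefore too slight to alter the interpretation.

Sulfapyridine will displace the tethered sulfamethoxazole, open the sensor and reduce FRET. Donor emission will rise and acceptor emission will fall, taking donor/acceptor to its maximum before it returns to baseline on washout.

At 10 µM peroxide, the trace will stay flat, like the buffer-only runs. At 100 and 200 µM, peroxide removal through the glutathione and thioredoxin systems will consume NADPH and generate NADP+, closing more sensors. Donor/acceptor will then fall below baseline, probably further or for longer at 200 µM unless the response is already saturated. It will recover after each washout as NADPH is regenerated.

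Across the four coverslips, we will read these two reversible dips as transient falls in cytosolic free NADPH/NADP+, with the initial sulfapyridine peak marking the fully open sensor.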